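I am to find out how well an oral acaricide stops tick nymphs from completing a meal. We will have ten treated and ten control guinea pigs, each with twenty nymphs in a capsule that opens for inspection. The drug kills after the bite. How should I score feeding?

Watching attached numbers fall would mean inferring an event from whatever remains in place. That fails when departure itself changes. Paired sister astrocytes stay common in mouse cortex after division has nearly ended, probably because some never separate, so counting pairs exaggerates division.

Here, dead nymphs may stay anchored while latecomers mask the survivors that leave. With larvae, subtracting attachment counts overstates efficacy, and microscopy misses many feeders. Nymphs are easier to see, so I only suspect the same bias.

I'll therefore collect replete nymphs from each animal twice daily until feeding ends, calculate the percentage reduction against controls, and repeat that after molting. I'll keep each host's yield separate, since one underdosed animal could supply every survivor. Comparing those yields with the fall in attachment should show whether subtraction misleads here too.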